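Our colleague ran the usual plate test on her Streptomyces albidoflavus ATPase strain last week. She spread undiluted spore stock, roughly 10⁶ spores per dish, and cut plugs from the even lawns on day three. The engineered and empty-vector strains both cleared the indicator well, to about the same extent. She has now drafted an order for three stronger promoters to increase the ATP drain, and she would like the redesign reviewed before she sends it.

The order should wait, because this assay has not shown that the present promoter is too weak. The warning sign is the strong activity of the empty-vector strain. Heavy seeding can bring on antibiotic synthesis, probably by using up nutrients early, so both cultures may have been short of energy. A stronger promoter could look just as ineffective on such plates.

She should first retest the existing pair at about 10³ viable spores per dish, spreading 100 µL of a suspension at 10⁴ per mL on 20 mL of R2YE without added phosphate. Experience with this approach is mixed across labs, so dishes with 10⁴ and 10⁵ spores are needed to check how her own control responds. She should judge the construct where both strains grow consistently and the control gives only small zones, using dry biomass to allow for growth differences.

She should also run mycelium and agar extracts on the same LC-MS instrument. Zones can converge by 10⁵ spores while individual compounds remain far apart. Redesign becomes reasonable if neither the sparse plates nor the extracts show a benefit.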